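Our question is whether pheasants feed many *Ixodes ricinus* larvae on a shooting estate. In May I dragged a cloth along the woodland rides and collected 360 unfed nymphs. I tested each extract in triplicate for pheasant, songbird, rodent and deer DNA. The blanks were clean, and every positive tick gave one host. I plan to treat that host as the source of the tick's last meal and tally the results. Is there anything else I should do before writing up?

Your reading is sound, so go ahead. Assigning a detection to the last meal becomes unsafe in questing adults, which have fed twice. Their larval host's DNA can survive two molts and may appear about as often as the nymphal host's, even by itself. The evidence for that is limited and mixed, and anyone working with adults should check it in ticks reared on different known blood at each stage.

You collected unfed nymphs, however. Each has fed only as a larva, so there is no earlier meal to confuse with the last one. Your clean blanks and single hosts also give no sign of contamination or interrupted feeding.

Count each host once per tick, then divide pheasant detections by all host detections. Do the same for the other groups, and report the figures as shares of detected larval meals. Give the proportion of ticks with no result as well, and note that the sample comes from May, since detection declines after molting. You need no adjustment for the high DNA content of bird blood.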